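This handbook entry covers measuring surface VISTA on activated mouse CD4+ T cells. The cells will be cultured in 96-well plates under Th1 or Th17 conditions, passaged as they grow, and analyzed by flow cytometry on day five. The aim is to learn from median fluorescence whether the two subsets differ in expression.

1. Keep reference wells of each subset at 3 × 10⁶/mL when passaging. Activated mouse CD8+ cells diluted below roughly that density in 96-well plates lose surface VISTA within 24 hours, while dense ones stay positive for at least 72. This isn't established for CD4+ cells, so check.
2. Retain some spent medium, and restain the day after feeds or washes. Medium conditioning or oxygen depletion might contribute.
3. Stain dense and passaged wells at 24 hours and on day five, since dilution could mimic a subset difference. If passaged cells are dimmer, compare the subsets at 3 × 10⁶/mL.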